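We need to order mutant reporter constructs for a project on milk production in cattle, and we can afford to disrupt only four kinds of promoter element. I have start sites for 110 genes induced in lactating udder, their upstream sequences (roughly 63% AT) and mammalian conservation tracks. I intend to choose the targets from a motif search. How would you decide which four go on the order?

Most people would take the top hits under a composition-matched background, but real AT-rich elements might then never reach your order. That background makes them look like chance.

Search with both a local model and one from all cattle promoters, keeping other settings fixed, and combine the candidates. Then test each for excess over dinucleotide-preserving shuffles, concentration near start sites and conservation, allowing for multiple testing. Spend your constructs on motifs passing all three, whichever search found them. The approach has had little testing across families, so first verify that it retrieves known lactation elements.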